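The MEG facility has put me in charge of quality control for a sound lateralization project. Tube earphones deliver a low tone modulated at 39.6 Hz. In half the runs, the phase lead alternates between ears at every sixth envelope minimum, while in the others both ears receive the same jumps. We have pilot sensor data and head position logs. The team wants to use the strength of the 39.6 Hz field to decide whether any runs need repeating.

Every sixth minimum means 6.6 alternations per second. The brain's response to them will not be sinusoidal, so its sixth harmonic shares the 39.6 Hz bin. Magnetic fields add just as voltages do, giving sqrt(A² + H² + 2AH cos φ) for envelope response A, harmonic H and relative phase φ. Alternating runs could therefore look stronger, despite the suppression that isolated changes can cause, and we might repeat perfectly good control runs.

I will propose 79.2 Hz modulation with alternation at every twelfth minimum, where the harmonic should be much weaker. That expectation comes from limited EEG evidence, so I must pilot it on our sensors, with conditions interleaved.

Meanwhile, I will average complex spectra over ten-second epochs and view both harmonic series. If alternation produces peaks at 33 and 46.2 Hz comparable to the gap between conditions at 39.6 Hz, overlap is plausible, though unproven. Phase rules out simple subtraction. I would then estimate envelope strength from control runs and base repeats on nonharmonic noise, rejected epochs and head movement.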